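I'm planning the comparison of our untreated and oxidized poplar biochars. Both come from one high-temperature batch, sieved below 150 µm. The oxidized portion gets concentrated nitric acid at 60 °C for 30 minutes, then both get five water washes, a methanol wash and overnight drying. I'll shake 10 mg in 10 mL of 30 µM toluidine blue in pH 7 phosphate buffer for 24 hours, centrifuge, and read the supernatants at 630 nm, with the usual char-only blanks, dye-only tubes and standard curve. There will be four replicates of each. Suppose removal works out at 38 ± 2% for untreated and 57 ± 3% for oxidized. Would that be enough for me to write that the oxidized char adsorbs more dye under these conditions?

A gap of 19 percentage points is large against that scatter, so my question is whether lost absorbance means dye on the solid. Residual acid could shift the pH, but five washes and a buffer make that unlikely. Tube losses are covered by the dye-only controls, and colour or scattering from fines by the char-only blanks. Char might reduce toluidine blue to its colourless form, but shaking with air favours reoxidation, and oxidized char should be the poorer reductant. Changes in porosity or particle size would be part of the treatment's effect.

What about something leaving the char and interacting with the dye? Nitric acid can create carboxyl-rich fragments, which may stay put in acidic washes and then dissolve during a day at pH 7. Toluidine blue is metachromatic, so stacking on polyanions shifts its absorbance to shorter wavelengths and lowers the 630 nm reading while it remains dissolved. None of the controls would reveal that, because none combines leachate with dye, and the error would favour the oxidized sample.

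Could there be enough to matter? Each tube holds 300 nmol of dye, so the gap is 57 nmol. Assuming 5 mmol of carboxyl groups per gram of fragments and one dye molecule per group, about 11 µg could bind that much, roughly 0.1% of the char. A high-temperature char, brief oxidation and thorough washing all argue for little leaching, but I can't exclude it on that scale.

I think greater adsorption is the likelier explanation, since added negative charge should attract a cationic dye, but I'd make one check before writing it. I'd spike dye into the centrifuged supernatant from each char-only blank, to about 15 µM, and compare the visible spectra with the same concentration in buffer. If the blank-corrected shapes and 630 nm readings match, I'd make the claim confidently. If the oxidized leachate suppresses the peak, those percentages can't yet be called adsorption.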